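When two things can each maintain an outcome, taking one away reveals little about its importance. A fragment of the cell protein Alix, for example, grips the viral protein Gag at two sites. A mutation can break one grip while the other keeps the pair together in a binding test, so the damage goes unseen. Only a partner lacking the second site exposes it. In general, an unchanged result is ambiguous until the alternative has been removed.

The following case applies this to a gene-transfer vector.

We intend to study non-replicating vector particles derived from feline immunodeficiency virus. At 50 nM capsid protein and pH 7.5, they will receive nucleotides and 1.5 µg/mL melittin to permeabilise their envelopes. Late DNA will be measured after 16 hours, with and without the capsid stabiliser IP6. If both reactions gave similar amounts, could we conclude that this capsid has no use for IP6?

We could not, because one source of stability is withheld while another may remain to keep the readout positive. IP6 corresponds to the broken grip, and lightly damaged membrane may correspond to the surviving one. A real requirement could then be reported as a difference between species.

The grounds for suspicion come from HIV-1, where enough melittin for reverse transcription is not always enough for IP6 dependence. Below about 2.5 µg/mL at this input, late products can appear without supplementation. Evidence is sparse, and neither the membrane explanation nor that threshold can be assumed for the feline vector.

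First check that the signal needs dNTPs. Then compare 1, 2.5, 5, 10 and 20 µg/mL melittin, with and without 40 µM IP6, taking 10 as the provisional dose. A fall confined to the unsupplemented reactions would point to insufficient disruption. Adopt a dose on the high plateau of the ratio, provided that supplemented synthesis stays strong.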